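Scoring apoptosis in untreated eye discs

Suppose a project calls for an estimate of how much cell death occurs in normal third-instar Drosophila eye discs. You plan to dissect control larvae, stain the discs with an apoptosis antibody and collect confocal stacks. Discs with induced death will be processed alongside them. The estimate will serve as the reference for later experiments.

An antibody can label induced death clearly and still miss natural death. Cleaved Caspase-3 staining can look nearly blank in normal discs where cleaved Dcp-1 reveals a band just anterior to the morphogenetic furrow. That contrast rests on limited visual comparison, and some labs see almost no baseline Dcp-1, so check it in your own stocks.

1. Divide sibling control discs between Cell Signaling anti-cleaved Dcp-1 (Asp216) at 1:200 and anti-cleaved Caspase-3 (D175) at 1:500. This step matters most, because Caspase-3 alone could hide the death you want to measure. Both antibodies are raised in rabbit, so they need separate discs.

2. Include induced-death discs for each antibody. They show that staining worked, although they cannot establish sensitivity to baseline death.

3. Make maximum projections and outline the region anterior to the furrow, since that is where the band would lie.

4. Divide the Dcp-1-positive area within the outline by the total outlined area. Keep the threshold and microscope settings constant so that discs are comparable.

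5. Check that the threshold captures the visible signal and that the fraction rises when death is induced in that region. Otherwise, a low value could come from the analysis itself.

6. Test any baseline signal by driving reaper/hid/grim RNAi in progenitors with optix-GAL4. Signal that depends on these proapoptotic genes should fall almost to zero compared with driver-only controls.

If both markers are blank in normal discs, neither failed staining nor absence of death is proven. Provided the positive controls worked, report that little apoptosis was detected with these markers, and try TUNEL if your conclusion requires death to be low. If only Dcp-1 shows a band and the knockdown confirms it, use Dcp-1 for your reference value.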